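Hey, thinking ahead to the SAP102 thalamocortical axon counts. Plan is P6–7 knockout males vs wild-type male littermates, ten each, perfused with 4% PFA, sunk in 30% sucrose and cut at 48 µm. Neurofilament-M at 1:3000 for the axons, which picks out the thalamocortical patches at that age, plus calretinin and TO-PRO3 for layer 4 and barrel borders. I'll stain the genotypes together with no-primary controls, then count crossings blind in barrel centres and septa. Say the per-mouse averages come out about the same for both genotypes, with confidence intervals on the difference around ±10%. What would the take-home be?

Crossing counts work best on well-stained, separable fibres of known origin, and they measure local density. Neurofilament staining is most familiar from mature tissue, where it labels many kinds of axon, so the first question is whether it identifies the right ones in your pups.

At P6–7, that is a reasonable assumption. Thalamic afferents mature ahead of most intracortical axons, and the labelling picks out their patches within the layer 4 borders that you are defining independently. Some other fibres will contribute, particularly in septa, but they would have to be abundant or increase in compensation to hide a substantial loss. If they made up, say, a fifth of the count and stayed constant, your ±10% would widen only to roughly ±12.5% for thalamic axons. I wouldn't expect that to change the conclusion in barrel centres.

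The other assumption matters only if you convert density into total number, which requires the innervated territory to be the same size. A knockout with a 15% smaller barrel field and identical crossing density would have roughly 15% less labelled axon overall. Your counts would still be correct, but they cannot exclude that possibility, and crossings also do not distinguish parent axons from branches.

The take-home would be that SAP102 loss produces no detectable change in the density of neurofilament-M-positive, predominantly thalamocortical axons in barrel centres or septa at P6–7, with differences much beyond 10% unlikely. That is an informative negative result. Word it as preserved local density and distribution, and measure barrel-field and patch areas if you also want to claim that total innervation is unchanged. Synaptic function and later development remain separate questions.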